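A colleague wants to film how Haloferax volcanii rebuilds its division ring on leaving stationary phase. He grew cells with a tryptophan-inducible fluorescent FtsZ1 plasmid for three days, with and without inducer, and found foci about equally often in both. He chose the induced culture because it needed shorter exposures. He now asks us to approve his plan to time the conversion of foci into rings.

Start from the uninduced culture, and check that its foci are reversible before timing anything. Equal frequency does not make the cultures interchangeable. Stationary-phase leakage gives several small spots that clear within about 12 hours of regrowth. Even mild continuous induction gives single foci, roughly tenfold brighter, that often persist, so the film would probably track aggregates. Compare spot number and intensity at identical, unsaturated settings 0, 6, 12 and 18 hours after dilution, scoring rings separately. This check matters because the evidence covers one fusion and aggregation is only inferred.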